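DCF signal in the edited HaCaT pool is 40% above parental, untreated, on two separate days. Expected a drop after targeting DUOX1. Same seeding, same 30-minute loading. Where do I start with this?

Start by measuring DUOX1 activity more directly, because resting DCF says little about it. DUOX1 needs a calcium signal and releases peroxide largely outside the cell, while DCF also responds to dye uptake, efflux, iron and peroxidases. Even a good knockout might show no drop.

The rise most likely comes from editing or selection stress, so compare against a non-targeting pool handled identically, two or three passages off antibiotic. Next likeliest is a difference in cell number, size or loading, since equal seeding doesn't guarantee equal cells on assay day. Flow cytometry on live single cells, with unstained controls and an oxidation-insensitive fluorescein diacetate loading control, will sort that out.

For activity, use 50 µM Amplex Red with 0.1 U/mL HRP in HBSS containing calcium. Read for 30 minutes with and without 1 µM ionomycin or 100 µM ATP, include catalase and cell-free wells, and normalise to protein. The stimulated increase should shrink in the edited pool.

If it doesn't, check the frameshift fraction by Sanger deconvolution, aiming for 70 to 80% or more, and measure DUOX1 and DUOX2 by qPCR. If even the controls barely respond, try confluent, differentiated cultures, which should express more DUOX1. I'd only pursue compensation or mitochondrial oxidants if the rise survives these controls and appears with a second guide. At that point, measure the NOX isoforms and partners such as p22phox, since an oxidase can gain activity without its own expression changing. That may not apply in HaCaT, so check whether silencing the candidate lowers absolute resting peroxide.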